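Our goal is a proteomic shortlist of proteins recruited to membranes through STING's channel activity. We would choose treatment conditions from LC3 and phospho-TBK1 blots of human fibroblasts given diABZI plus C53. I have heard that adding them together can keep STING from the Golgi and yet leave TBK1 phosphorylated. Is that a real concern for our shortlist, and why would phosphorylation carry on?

Yes. In fibroblasts, joint dosing prevents Golgi arrival while TBK1 phosphorylation continues. The likely reason for that signal is that C53 clusters and activates STING on its own. Your shortlist could therefore include proteins that merely need STING to travel.

Other labs' findings vary, so image STING with GM130 in your cultures at your dose. Compare each drug alone, both at once, and C53 added after Golgi arrival but before lipidation. Commit samples to proteomics only from a schedule that suppresses lipidation while letting STING move into and out of the Golgi.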